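Cultured reporter cells divide about once a day. That may be why some fail to reveal α-synuclein aggregation seeds in mouse brain extracts: slowly growing clumps could be diluted away before they become visible, although the seeds are real.

Yeast two-hybrid plates report protein binding as growth. A true pair can go undetected when one partner is rapidly degraded, probably because too little remains to signal. In both assays, being present isn't enough to be detected.

**Exercise**

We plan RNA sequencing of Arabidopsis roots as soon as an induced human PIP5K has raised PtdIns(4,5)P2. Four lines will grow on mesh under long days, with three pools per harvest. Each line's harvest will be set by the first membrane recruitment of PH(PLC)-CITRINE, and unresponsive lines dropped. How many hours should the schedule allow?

**Solution**

The lipid corresponds to the seeds or the binding pair, and sensor recruitment to the clumps or growth. Waiting for it could delay harvests or eliminate good lines.

These images cannot set the schedule. For unknown reasons, PH(PLC) can still be cytosolic after 48 hours despite massive accumulation, whereas root defects can begin within 12. First test every line by ³²P labelling and thin-layer chromatography, in triplicate against mock and parent. Then run a lipid time course on those retained, and harvest at the earliest reproducible rise in PtdInsP2 and the PtdInsP2/PtdInsP ratio. Use membrane loss of the PtdIns4P sensor PH(FAPP1) to support that timing.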